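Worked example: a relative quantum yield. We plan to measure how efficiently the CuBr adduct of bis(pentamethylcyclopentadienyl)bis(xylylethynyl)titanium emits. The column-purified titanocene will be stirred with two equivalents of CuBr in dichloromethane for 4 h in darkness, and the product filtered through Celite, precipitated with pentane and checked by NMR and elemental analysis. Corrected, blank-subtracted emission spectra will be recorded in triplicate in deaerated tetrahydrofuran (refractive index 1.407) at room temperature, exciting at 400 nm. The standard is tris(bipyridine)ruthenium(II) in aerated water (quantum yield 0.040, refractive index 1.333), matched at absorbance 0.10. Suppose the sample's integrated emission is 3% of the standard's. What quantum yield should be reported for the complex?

Let's start with what cancels. At the same excitation wavelength and absorbance, both solutions absorb the same fraction of the light. The solvents differ, so we need the squared refractive index ratio, (1.407/1.333)², or 1.114. Oxygen differs too, but 0.040 is the value for aerated water, so that quenching is already counted. Detector response would not cancel between different emission bands, but we have corrected the spectra and need only integrate each band completely.

With a signal this weak, could something else be emitting? An impurity taking 1% of the absorbed light would need a quantum yield of roughly 13% to supply it all, and NMR and elemental analysis could miss that amount. But we need a plausible candidate. The column should remove organic fluorophores from the precursor, while excess CuBr and any copper acetylide are poorly soluble and should largely stay on the Celite. Leftover titanocene is unlikely to be a bright emitter in fluid solution. An impurity is therefore an unlikely source, and an excitation spectrum tracking the absorption would be a simple confirmation.

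We might also ask whether the titanocene decomposes under illumination while the standard survives. To matter, an appreciable fraction would have to react during a scan. Copper binding ties the alkynes in place and disfavours their photochemical coupling, and significant decomposition would show as drift between successive scans.

So we multiply 0.040 × 0.03 × 1.114 and report a quantum yield of about 1.3 × 10⁻³, or 0.13%, in deaerated THF at room temperature with 400 nm excitation.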